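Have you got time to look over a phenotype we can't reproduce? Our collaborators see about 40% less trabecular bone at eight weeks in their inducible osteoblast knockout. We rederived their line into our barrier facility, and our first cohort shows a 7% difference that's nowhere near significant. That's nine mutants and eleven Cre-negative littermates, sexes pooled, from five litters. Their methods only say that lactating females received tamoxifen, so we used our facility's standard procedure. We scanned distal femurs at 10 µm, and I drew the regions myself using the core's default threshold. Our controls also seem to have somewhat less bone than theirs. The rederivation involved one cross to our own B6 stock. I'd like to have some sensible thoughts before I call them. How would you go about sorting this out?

My best bet is that your pups had less recombination than theirs. Tamoxifen delivery through milk depends heavily on dose, route and timing, and your standard procedure may be quite different. In kidney, giving a single maternal dose just a few days later can sharply reduce deletion. Bone may differ, so check each induction age you use. I'd work through it in this order.

1. Measure deletion in bone. Run genomic qPCR or ddPCR on marrow-flushed, cleaned shafts, ideally alongside DNA from their mutants, since other cell types dilute the signal. Include a calibrated assay for the recombined junction, as excised DNA can persist as circles that read as undeleted. If your deletion is much lower, adopt their regimen. Timing matters even with good initial deletion, because growth replaces much of the metaphysis by eight weeks, potentially with osteoblasts from unrecombined precursors.

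2. Replot by sex and litter. Males have considerably more trabecular bone at this age, so an uneven split could hide an effect. Fit genotype and sex, allowing for litter, and see whether the confidence interval actually excludes 40%.

3. Swap scans. Your 10 µm resolution is fine, but region placement and threshold could explain your lower control values and shrink the difference. Reanalyze blind, using their growth plate offset, region length and calibrated threshold. If you recover 40% from their scans, your analysis is probably sound.

4. Consider background and housing last. The B6 cross, barrier microbiota and diet could all shift baseline bone mass or modify the phenotype. Compare substrains, and run a SNP panel if their line was mixed.

On the call, ask for the tamoxifen dose, route, number of doses and exact pup ages, plus which sex they analyzed and how they confirmed deletion. Also ask whether their controls received tamoxifen and whether they tested Cre-only animals, since both tamoxifen and some drivers, notably Osx lines, can affect bone.

Before breeding another full cohort, pilot their exact regimen in two litters, matching pup age to the day. If deletion stays poor, dose the pups directly. If it matches, aim for about ten per genotype in the sex they used. Should that still show nothing, have them send fixed femurs for your scanner before pursuing background or housing.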